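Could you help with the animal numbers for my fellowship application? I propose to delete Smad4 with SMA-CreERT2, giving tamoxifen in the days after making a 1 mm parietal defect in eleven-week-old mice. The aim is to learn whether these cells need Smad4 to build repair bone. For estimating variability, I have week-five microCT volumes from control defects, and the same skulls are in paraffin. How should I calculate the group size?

Power the study on new bone area at the outer surface and leading edge, where this driver recombines. Roughly 60% of new bone is dural and barely targeted, so even halving the rest would lower the total by only about 20%. Pooled microCT can miss a localized effect.

Section your control blocks through the defect center and trace outer, edge and dural new bone separately. Calculate group size from each targeted site's between-mouse standard deviation and the smallest loss you care about there. Request the larger number, and prespecify genotype comparisons within sites.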